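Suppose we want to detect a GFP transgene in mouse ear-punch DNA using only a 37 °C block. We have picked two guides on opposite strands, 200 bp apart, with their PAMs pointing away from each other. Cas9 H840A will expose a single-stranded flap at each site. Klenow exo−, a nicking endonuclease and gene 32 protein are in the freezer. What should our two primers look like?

Most of you would match the flaps and check the overall melting temperature. But follow the polymerase as it leaves the left site. It travels across the transgene and meets the right-hand Cas9, which apparently will not budge. The new strand ends there. Does it contain the right-hand flap sequence? It does not, so a primer matching only that flap has nowhere to land, and you get no exponential growth.

So build each primer in three pieces. First comes a 5′ tail with the nicking site. Next come sixteen bases complementary to protospacer positions 16 through 1, where 1 is farthest from the PAM. Their Tm hardly matters. Then carry on along the same strand, into the DNA between the sites. This third piece must capture the shortened strand unaided, while gene 32 protein is destabilizing duplexes. Put it into a nearest-neighbor calculator by itself, and lengthen it until you exceed 50 °C, usually at 15–25 bases.

The roadblock is an inference, and fifty is a working rule. If you change enzymes, test a range of lengths.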